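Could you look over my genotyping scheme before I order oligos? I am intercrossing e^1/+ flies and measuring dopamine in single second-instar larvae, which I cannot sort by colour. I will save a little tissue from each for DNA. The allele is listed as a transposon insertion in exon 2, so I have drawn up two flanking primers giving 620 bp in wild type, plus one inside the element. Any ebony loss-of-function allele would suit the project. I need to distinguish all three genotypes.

Order for e^11 instead. Dark e^1 flies can give a normal-sized product across that site, so your homozygotes would probably look wild type, or heterozygous if the transposon primer worked. Experience varies between labs, and you can check by running your flanking pair on dark adults.

The e^11 allele lacks about 500 bp and makes no detectable Ebony protein, although its mRNA is elevated. Find the deletion with overlapping amplicons, sequence the short one, and put primers outside both ends. An 850 bp product becomes roughly 350 bp. Make sure known heterozygotes give both.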